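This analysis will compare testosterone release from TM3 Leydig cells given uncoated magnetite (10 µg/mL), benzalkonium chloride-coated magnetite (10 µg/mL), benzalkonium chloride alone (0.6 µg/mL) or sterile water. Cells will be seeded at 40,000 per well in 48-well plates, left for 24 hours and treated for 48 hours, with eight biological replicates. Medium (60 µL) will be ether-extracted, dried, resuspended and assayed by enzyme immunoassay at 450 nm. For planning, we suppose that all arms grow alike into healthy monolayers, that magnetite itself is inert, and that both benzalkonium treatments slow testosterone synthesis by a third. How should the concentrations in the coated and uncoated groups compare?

I first consider what the medium records, which is testosterone accumulated over 48 hours and so depends on both cell number and output per cell. Benzalkonium is a membrane-active surfactant, and losing about a third of the cells would mimic the proposed effect. Here, though, all arms are assumed to grow alike into healthy monolayers, so cell number cannot explain a difference. A viability measurement at harvest would confirm that in the real experiment.

Next I wonder whether the particles could distort the measurement, either by absorbing at 450 nm or by holding testosterone in their coating. Ether extraction leaves the magnetite behind, and the assay plate is washed before reading, so optical interference should be negligible. Only 0.6 µg of particles is present in a 60 µL sample, with a much smaller mass of coating. Even a generous partition coefficient would put roughly a percent of the steroid in that coating, and ether should recover much of it. That is far short of a third.

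I also think about background, since TM3 cells make modest amounts of testosterone and serum can contribute some. Any testosterone present at the start of treatment would add equally to both groups and shrink the apparent percentage drop. For example, a background making up a fifth of the control reading would turn a 33% decrease into about 27%. That would not change the direction, and fresh medium at dosing plus an extracted cell-free medium blank would account for it.

I expect the coated magnetite group to have about two-thirds the testosterone concentration of the uncoated group, after background subtraction. Uncoated magnetite should match water, and coated magnetite should match benzalkonium chloride alone, consistent with the coating causing the reduction.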